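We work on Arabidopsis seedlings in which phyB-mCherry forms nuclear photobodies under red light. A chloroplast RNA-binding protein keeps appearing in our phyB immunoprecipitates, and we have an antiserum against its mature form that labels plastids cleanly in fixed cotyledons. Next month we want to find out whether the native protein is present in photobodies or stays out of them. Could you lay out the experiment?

Build in a test of whether your antiserum can see this protein inside a photobody. An antibody can label its target in organelles, nucleoplasm and even cytoplasmic clumps while missing it in nuclear bodies. Staining phyB or mCherry would check penetration but leave masking of your protein untested.

1. Fuse GFP to the mature protein, omitting the chloroplast transit peptide so that plastid import does not divert it. Keep the region used for immunisation, and confirm that the fusion reaches nuclei.
2. Express it in seedlings with and without phyB-mCherry. Have these ready for the first staining session, beside your experimental seedlings and usual specificity controls.
3. Give all samples the same light treatment, fixation, permeabilisation and antiserum. Use a far-red secondary, with unstained tissue to check chlorophyll fluorescence.
4. Select bodies by GFP and use mCherry to confirm that they are photobodies. Include faintly expressing cells. Choose separate exposures for native protein, which may be much dimmer.
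5. Verify that the antiserum labels diffuse or cytoplasmic fusion in those same cells, showing that it recognises the construct.
6. For GFP and antiserum separately, calculate (body − background)/(nearby nucleoplasm − background). Calculate the antiserum ratio at mCherry bodies in the experimental seedlings too.
7. If antiserum enrichment follows GFP, a native ratio near one supports "no detectable enrichment". If GFP is enriched and the antiserum is flat, native recruitment is undetermined. If GFP never enters photobodies, you still have no validation there.
8. If the antiserum misses green bodies, vary fixation, permeabilisation or antibody and repeat, or tag the native gene. None of these is a guaranteed cure.

The shortened, overexpressed fusion only tests detection, so its arrival in photobodies demonstrates neither native recruitment nor phyB binding. Evidence for this failure is slim and comes from animal cells. These controls will show whether it affects your seedlings.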